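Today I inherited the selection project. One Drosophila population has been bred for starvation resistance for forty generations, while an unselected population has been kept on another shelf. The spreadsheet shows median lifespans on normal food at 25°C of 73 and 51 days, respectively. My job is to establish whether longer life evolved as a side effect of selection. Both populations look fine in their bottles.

That 51 bothers me. I cannot take comfort from 45–60 days when healthy flies can manage 70–90. These populations have had forty generations to acquire different viruses, and Nora is common and easily missed. If only the unselected flies have it, the others could look 30–60% better without evolving longer life. More cohorts would just repeat the error. That estimate has thin support, so I need my own check.

First I'll run Nora RT-qPCR on both populations, using adults over three weeks old, a known positive, and a host reference gene. If either has it, embryos from both get 3% bleach for three minutes and two one-minute washes in distilled water. I'll use plenty to preserve genetic variation.

Sharing used food to match their bacteria is tempting, but untested feces could undo everything. Fresh food will do.

I'll wait two generations, retest, flip them separately, and check old flies in every cohort for reinfection. Then I'll compare medians from three independent cohorts by ANOVA. If the unselected flies catch up, I'll suspect something bleach removes, though not necessarily Nora.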